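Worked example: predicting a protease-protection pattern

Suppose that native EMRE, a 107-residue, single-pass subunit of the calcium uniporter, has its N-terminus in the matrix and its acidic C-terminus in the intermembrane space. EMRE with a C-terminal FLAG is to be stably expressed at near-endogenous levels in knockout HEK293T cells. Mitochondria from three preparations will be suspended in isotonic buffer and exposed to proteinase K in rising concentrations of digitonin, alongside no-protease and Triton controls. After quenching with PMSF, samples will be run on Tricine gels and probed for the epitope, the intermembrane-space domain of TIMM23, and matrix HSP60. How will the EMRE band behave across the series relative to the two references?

The blot reports only the FLAG epitope, so I'll follow that. It enters mitochondria on the EMRE precursor and survives removal of the N-terminal presequence, ending up in the intermembrane space if the tagged protein inserts normally. Near-endogenous expression should leave little unimported material, and unassembled EMRE tends to be degraded, so I expect mostly mature, inner-membrane protein.

Could a charged tag on such a small protein's conserved tail disturb things? It might affect channel regulation or contact with MICU1, but protection depends on which side of the membrane the epitope occupies. To change the pattern, the tag would have to reverse or prevent insertion of much of the protein. FLAG adds acidic residues to an already acidic tail and leaves the targeting sequence and transmembrane helix intact, so I think that unlikely. Weaker partner binding would, if anything, expose the tail more.

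During isolation, some outer membranes will break, allowing a little digestion without digitonin, but TIMM23 will show the same loss. As digitonin opens the remaining outer membranes, proteinase K will reduce the tag to peptides too small to recover on the blot. The transmembrane helix and matrix portion can stay behind, but they carry no epitope, so even a Tricine gel won't reveal them with anti-FLAG. PMSF then limits further digestion during sample preparation.

I therefore expect the EMRE band to be strong without protease, largely protected in intact mitochondria, and then to disappear at about the same digitonin concentrations as TIMM23, with no smaller FLAG-positive fragment. HSP60 will persist until higher digitonin concentrations or Triton breach the inner membrane. Loss of FLAG alongside TIMM23 while HSP60 remains protected is the pattern for a C-terminus in the intermembrane space.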